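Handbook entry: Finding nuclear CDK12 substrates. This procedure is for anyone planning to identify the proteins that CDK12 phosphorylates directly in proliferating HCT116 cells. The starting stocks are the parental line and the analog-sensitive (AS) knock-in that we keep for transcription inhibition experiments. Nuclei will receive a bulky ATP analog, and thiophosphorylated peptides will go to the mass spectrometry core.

Express extra Flag-CDK12-AS in the knock-in before preparing nuclei. The endogenous enzyme labels too faintly to reveal even the RNA polymerase II C-terminal domain. Supplementing it recovers that substrate and about fourfold more candidates.

1. Verify increased expression by immunoblot and cyclin K association by Flag purification and mass spectrometry, because CDK12 needs its partner.
2. Label nuclei for two hours at 30°C with 100 µM 6-PhEt-ATP-γ-S in hypotonic buffer containing 2 mM MgCl₂ and 0.5 mM MnCl₂.
3. Digest 1 mg of protein and purify the thiophosphorylated peptides for analysis.
4. Require each site in two biological replicates. To reduce background, exclude sites from analog-treated parental nuclei or ATP-treated overexpressing nuclei.
5. Compare with phosphoproteomics of inhibited cells lacking the construct, since off-target labeling could survive those filters. Also use THZ531 to cover compensation by CDK13. Under half of the sites will drop, and the remainder stay undecided.
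6. Assay priority sites with purified CDK12, because drops can be indirect or come from CDK13 inhibition.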